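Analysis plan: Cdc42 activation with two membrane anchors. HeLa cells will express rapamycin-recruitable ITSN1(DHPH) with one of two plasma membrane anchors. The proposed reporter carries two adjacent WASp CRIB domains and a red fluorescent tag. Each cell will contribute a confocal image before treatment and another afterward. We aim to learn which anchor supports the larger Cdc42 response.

A quick reading would treat the first image as an unbound baseline and blame any weak relocation on the anchor. However, in HeLa cells expressing this activator, the adjacent WASp domains put the reporter on the plasma membrane before rapamycin is added.

The reporter will therefore be changed to a single WASp CRIB fused to dimericTomato. This partly prevents the early membrane binding and gives around twice the response of an ordinary one-domain reporter.

Both groups will be imaged with identical settings before and about five minutes after addition of 100 nM rapamycin. A coexpressed membrane marker will identify cells that change shape, which will be excluded. For each remaining cell, we will subtract background from the cytosolic intensities and calculate percent depletion as 100 × (1 − after/before). Effective recruitment should remove roughly a third of the cytosolic signal. A faint resting outline will not be grounds for exclusion, since the dimer does not eliminate it.

The anchor giving consistently greater depletion of the dimeric reporter across independent transfections will be adopted.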